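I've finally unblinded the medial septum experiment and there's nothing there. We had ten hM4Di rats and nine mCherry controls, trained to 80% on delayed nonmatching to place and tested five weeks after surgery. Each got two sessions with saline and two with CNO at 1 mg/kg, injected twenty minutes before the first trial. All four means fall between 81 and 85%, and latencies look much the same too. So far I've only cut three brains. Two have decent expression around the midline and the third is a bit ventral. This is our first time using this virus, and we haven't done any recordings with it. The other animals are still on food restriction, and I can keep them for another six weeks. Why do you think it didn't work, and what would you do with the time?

My best bet is too little septal inhibition, from a modest dose, incomplete expression or both. Next likeliest is a task that lets the rats cope, through a short delay or cues on the maze itself. Three brains can't settle the targeting.

Keep the rest alive and spend two weeks testing both groups, recoded, on saline versus fresh CNO at 3 to 5 mg/kg, given 30 minutes beforehand. Interleave your usual delay with 60 seconds.

If this is a T-maze, also try rotation to make arm cues unreliable, though its value for septal inhibition is uncertain. Use a cross maze blocked into a T, turning it unpredictably by 90 or 180 degrees between sample and choice. Define start and reward by room location, keep the delay short, and give at least four drug-free sessions first.

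Then, if your protocol allows, record hippocampal theta in three hM4Di rats and a couple of controls, comparing saline and CNO at matched running speeds. Weaker or slower theta with intact performance suggests a real null for this task. If theta doesn't change, suspect the manipulation and try septal muscimol as a positive control.

Save the last week for histology on everyone, scoring coverage blind.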